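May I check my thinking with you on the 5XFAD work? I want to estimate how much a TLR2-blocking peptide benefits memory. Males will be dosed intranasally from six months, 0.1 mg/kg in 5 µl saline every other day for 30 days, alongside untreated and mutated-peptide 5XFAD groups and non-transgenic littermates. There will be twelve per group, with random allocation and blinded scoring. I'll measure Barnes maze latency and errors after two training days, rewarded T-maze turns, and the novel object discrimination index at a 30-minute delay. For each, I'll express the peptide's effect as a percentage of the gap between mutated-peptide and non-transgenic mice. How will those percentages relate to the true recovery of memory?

Let's write the calculation first: peptide minus mutated peptide, divided by non-transgenic minus mutated peptide. That tracks memory provided both differences mainly come from memory, so we should ask what else could drive them.

Movement is the obvious candidate, since a slow mouse has a long Barnes latency however well it remembers. But our mice will be about seven months old at testing, and marked motor impairment in 5XFAD generally develops from around nine months onwards. Also, errors, T-maze choices and the discrimination index depend little on speed, as long as the mice complete trials and explore the objects. To manufacture a rescue, the peptide would have to change activity enough to alter both where mice go and which object they prefer. Nothing here suggests that. We might get a modest contribution to latency, which speed and total exploration time from the same recordings would reveal.

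Next we have the burden of fifteen or so intranasal doses, since repeated handling can affect performance. The mutated-peptide group shares that experience, so it cancels from our numerator. It could shift the denominator if the non-transgenic mice are undosed, but comparing untreated with mutated-peptide 5XFAD mice shows us its size. It is probably small beside a clear genotype deficit.

So we can expect the percentages to be fair estimates of how much of the memory deficit is recovered on each task, with no strong bias in either direction. They will be approximate, plausibly uncertain by a few tens of percentage points, and more where the genotype gap is small. They also needn't match each other, because the tasks probe different kinds of memory. We can go ahead as planned, giving errors more weight than latency and reading agreement across the three tasks as good evidence of a real memory benefit.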